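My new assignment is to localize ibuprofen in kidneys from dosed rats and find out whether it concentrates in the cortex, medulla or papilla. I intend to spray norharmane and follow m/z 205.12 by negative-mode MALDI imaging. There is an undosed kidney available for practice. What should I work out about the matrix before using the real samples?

Peracetic acid is a candidate additive. For salicylate spotted on mouse kidney, 5 mM in norharmane yields roughly 1.5 to 3 times the signal. But 1 mM scarcely matters, and 10 mM pushes signal down to half the additive-free level or lower. My habitual tenfold dilutions would step over a response like that.

Ibuprofen is a different analyte, so I can't count on 5 mM helping, or even being harmless. I need small increments and a plain control, which means 0, 2, 3.5, 5 and 7 mM.

I'll dry equal droplets of one ibuprofen standard on adjacent undosed sections, matching the anatomical region. Each dose goes into fresh 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid. I'll do three separate sprays per dose, each with 20 passes at 70 °C, 0.1 mL/min, 1000 mm/min and 2 mm spacing.

The coating must be even enough for my pixels, but repeatable raw intensity at m/z 205.12 decides. If nothing beats the control, I'll spray plain norharmane. If something does, I'll take the smallest dose that achieves the whole improvement.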